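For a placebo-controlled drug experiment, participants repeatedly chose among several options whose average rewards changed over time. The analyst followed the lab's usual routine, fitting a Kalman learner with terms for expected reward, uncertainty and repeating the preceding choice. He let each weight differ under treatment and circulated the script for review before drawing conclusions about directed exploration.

The repetition term is the part that most needs revising. People return to options from several trials ago regardless of payoff. Because those options have low uncertainty, this script treats such returns as reluctance to explore. A drug that reduces both repetition and exploration could appear to leave exploration untouched.

Replace the term with a decaying choice trace H. Begin sessions at zero. After every choice, multiply all traces by 1 − α and add α to the chosen option's trace. Make the next choice's probabilities proportional to exp[β(μ + φU + ρH)], where μ is expected reward and U is uncertainty. Include hierarchical treatment shifts on the trace's weight ρ and its probit-scaled rate α, in addition to β and the exploration weight φ.

With more than two options, also try defining U as how many distinct alternatives have been sampled since an option was last taken. Evidence that this beats Kalman uncertainty is thin once the trace is included, so cross-validate both bonuses with both repetition terms.

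Finally, simulate treatments affecting only ρ or α, and confirm that refitting does not attribute them to φ.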